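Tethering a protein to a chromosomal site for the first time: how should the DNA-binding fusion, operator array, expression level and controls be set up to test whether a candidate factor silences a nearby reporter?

Assuming mammalian cells, I'd fuse the candidate to reverse TetR (rTetR), so that adding doxycycline starts recruitment and washout ends it. Include an NLS, a flexible linker of 10 to 15 residues and a tag, and try both fusion orientations if you can.

Put five to seven TetO sites just upstream of a constitutive promoter, such as EF1α or PGK, driving a fluorescent reporter. Integrate one copy at a defined site such as AAVS1. Large arrays are unnecessary and can silence on their own.

Express the fusion stably from a separate construct with a second colour, and sort for low to moderate levels, since excess can sequester corepressors or cause binding without doxycycline. Add 1 µg/ml doxycycline and run flow cytometry at days 0, 1, 3 and 5, then follow washout for two weeks to test memory. Look at the distributions, because silencing is often all-or-none in individual cells.

The essential controls are no doxycycline, rTetR alone at matched expression, rTetR-KRAB as a positive, and a reporter without operators to reveal indirect effects. An inactive candidate mutant strengthens the case. Before believing a negative result, confirm full-length protein by western and recruitment by ChIP.

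Use tetracycline-free serum, and drop reporter-linked selection during the assay, or you will kill the silenced cells. Gal4 with five UAS sites is a good alternative if you don't need timing.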